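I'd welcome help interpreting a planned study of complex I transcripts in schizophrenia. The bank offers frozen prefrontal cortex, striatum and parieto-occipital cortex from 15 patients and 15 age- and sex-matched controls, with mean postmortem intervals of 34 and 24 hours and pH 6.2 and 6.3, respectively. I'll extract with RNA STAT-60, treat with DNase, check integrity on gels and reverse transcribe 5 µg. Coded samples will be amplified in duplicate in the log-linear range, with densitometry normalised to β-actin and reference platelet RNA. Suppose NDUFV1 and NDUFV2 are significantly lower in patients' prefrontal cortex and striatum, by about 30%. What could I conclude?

My first thought is that the patients' tissue waited ten hours longer and is slightly more acidic. Could that produce a 30% fall? Decay shared with β-actin largely cancels, so delay alone would require these transcripts to halve relative to actin about every 19 hours. Brain mRNA is usually fairly stable over such intervals, so with comparable RNA integrity I think that is unlikely.

I take pH more seriously, because it reflects agonal stress, to which mitochondrial transcripts are sensitive. Still, 30% per 0.1 unit would be a very steep dependence. The two differences could contribute, but probably wouldn't explain everything. I would plot expression against each and include them as covariates, since gels and platelet RNA cannot correct for them. Preserved or increased expression in parieto-occipital cortex would further argue against a brain-wide artefact.

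I also wonder about the denominator. Actin would have to rise about 43% to create the whole effect. That seems unlikely with equal RNA input, and the raw actin signals or a second reference gene would reveal it.

Finally, patients probably received antipsychotics for years, while controls did not. That could have an effect of this size, so it limits what I can say about cause.

I would conclude that NDUFV1 and NDUFV2 mRNAs are lower relative to β-actin in these patients' prefrontal cortex and striatum, probably reflecting a real difference that largely survives adjustment. I couldn't attribute it to illness rather than treatment, or infer reduced complex I protein or activity without measuring them.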